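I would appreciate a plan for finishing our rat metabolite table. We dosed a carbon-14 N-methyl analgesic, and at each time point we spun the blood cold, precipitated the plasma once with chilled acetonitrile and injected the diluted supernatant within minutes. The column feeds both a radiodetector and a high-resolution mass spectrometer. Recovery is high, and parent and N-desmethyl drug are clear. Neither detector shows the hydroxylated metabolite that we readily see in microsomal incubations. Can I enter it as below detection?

Yes, you can. I would hesitate if the plasma had been through repeated extraction, evaporation and reconstitution. Such handling can turn a hydroxylated metabolite into the N-desmethyl compound with no drop in recovered label, and the remedy is to examine fresh, barely processed plasma by LC-MS. Your samples were fresh, precipitated once in the cold and injected within minutes, so there was no lengthy workup and you have no need for a second preparation.

Finish the table in the normal way. Integrate the radioactive peaks at each time point, express each as a fraction of the radioactivity in the chromatogram, and convert to concentration equivalents using total plasma radioactivity and your recovery. Support the parent and N-desmethyl assignments with accurate mass, retention time and fragmentation. Calculate their AUCs over a common interval if you need relative exposure.

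For the hydroxylated metabolite, enter "below the detection limit," giving the radiodetector's limit and the times sampled. The microsomal result is no contradiction, since a metabolite formed in the liver may be transformed further or excreted before much reaches plasma.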